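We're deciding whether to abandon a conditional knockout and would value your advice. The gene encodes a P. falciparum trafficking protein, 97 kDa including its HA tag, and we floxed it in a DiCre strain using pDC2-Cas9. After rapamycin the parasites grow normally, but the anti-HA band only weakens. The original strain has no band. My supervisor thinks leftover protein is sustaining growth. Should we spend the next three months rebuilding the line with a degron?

Hold off until you know that the leftover signal is your protein. Cas9 in these plasmids often has a 3xHA tag and can still be expressed after a short selection. It runs near 168 kDa and can yield a second band near 95 kDa. Your original strain never received it, so its blank lane cannot distinguish the possibilities. If that second band matched your protein in brightness and merged with it, a complete knockout would appear only half effective.

1. Read the vector map. Untagged or differently tagged Cas9 removes this concern.
2. Obtain a line expressing the same Cas9 with nothing else HA-tagged, perhaps one edited at another locus. This is the essential addition. It must show the 168 kDa band to be informative.
3. Harvest it, the original strain, and your DMSO and rapamycin cultures at the same stage. Verify excision by PCR on those cultures.
4. Run the gel far enough to split 97 from 95 kDa, and image the entire membrane. A 168 kDa band in your line is a warning, though your protein could be there too.
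5. Count a band as yours if both controls lack it and excision removes it. Leave out of the calculation any band shared with the Cas9 line and unaffected by rapamycin.
6. Probe with anti-Cas9 and test for retained plasmid by PCR. The lower band's origin as a fragment is inferred, and how often Cas9 persists is unknown, so your own checks matter. The antibody may not recognise a fragment.
7. If the bands remain fused, use an antibody to your protein, a different tag or a verified Cas9-free clone.

If the true band disappears, the blot gives you no reason to build a degron, and the protein may be dispensable under your culture conditions. If authentic protein remains, examine excision efficiency and later harvests before rebuilding.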